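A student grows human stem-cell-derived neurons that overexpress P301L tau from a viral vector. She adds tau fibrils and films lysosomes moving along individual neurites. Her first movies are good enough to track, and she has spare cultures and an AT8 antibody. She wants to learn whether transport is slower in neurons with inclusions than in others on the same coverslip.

Question 1. Why should she not simply extract, stain and use the negative cells as controls?

Answer. In P301S transgenic neurons, extraction can hide widespread AT8 staining brought on by seeding. Negative cells may therefore be affected. With a fraction f of controls equally impaired, the observed difference is (1 − f) times the true one. The evidence is sparse, results differ between labs, and the functional link rests on network correlations, so she must test both staining and transport in her cells.

Question 2. How should she choose her classification?

Answer. She first fixes seeded and unseeded tau-expressing cultures in 4% paraformaldehyde without detergent, permeabilises them, and stains for AT8 and a neuronal marker.

Viral overexpression may make AT8 high in both. In that case she uses MC1, pFTAA or extraction to label cells inclusion-bearing or inclusion-negative, and defines no early-pathology class.

Only if AT8 separates the cultures does she use it unextracted on recorded coverslips, confirming insoluble aggregates on extracted sisters. Identically processed unseeded tau-expressing neurons supply thresholds for somatic intensity, neuritic intensity and puncta density, provisionally at their 95th to 99th percentiles. Cells then count as inclusion-bearing (dense somatic aggregates), early-pathology (raised diffuse or punctate signal alone) or apparently unaffected (baseline signal in the soma and every traceable process, including the filmed one).

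Question 3. How should she run and analyse the main experiment?

Answer. She confirms that the pilot leaves enough negative cells, lowering the seed dose or incubation time if necessary. Otherwise she relies on unseeded cultures and makes no claim about cell autonomy.

She films mutant-tau and wild-type neurons, both seeded and unseeded. After staining, she images somata and neurites at a sensitive exposure and a lower one for inclusions, matched across conditions. She scores blind to transport, compares classes within coverslips and tries alternative thresholds. If the pilot succeeded, she also relates transport to continuous AT8 burden.

Whichever stain she uses, she compares negative neighbours with unseeded tau-expressing neurons. Slower transport in those neighbours could reflect unseen pathology or network effects.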